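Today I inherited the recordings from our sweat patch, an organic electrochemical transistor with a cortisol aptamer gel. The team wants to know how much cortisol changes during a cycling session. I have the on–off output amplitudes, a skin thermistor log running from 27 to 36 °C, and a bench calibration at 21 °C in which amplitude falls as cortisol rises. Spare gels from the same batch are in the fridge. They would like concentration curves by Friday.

The natural first move is to read every amplitude off the bench curve, perhaps after correcting baseline drift. That could turn a cortisol rise into a fall. Temperature apparently changes the unbound aptamer's shape, and hence how binding alters the layer's capacitance. The response can disappear or reverse while cortisol still binds, and no baseline correction repairs that.

I need the sign and size of the response at the temperatures actually worn.

1. I will take at least three spare gels, plus nonspecific DNA gels with matched loading, all in the same artificial sweat.
2. I will hold the gels at 21, 25, 27, 30, 35 and 37 °C, repeating blanks at each until they settle.
3. I will add ascending cortisol concentrations, wait 15 minutes each time, and switch the gate on and off to obtain the amplitude ΔV.
4. I will calculate R = ΔV − ΔV₀ against that temperature's blank, keeping the sign.
5. Where R clearly exceeds the controls, I will fit R = Rmax·c/(KD + c), with c the free cortisol and KD only apparent. Any null or reversal gets extra temperatures around it.
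6. I will check that transfer curve shifts agree, and that the capacitance change in non-faradaic impedance flips wherever R does. At a null, calorimetry will tell me whether binding remains. A ΔCp = dΔH/dT near zero would suggest little refolding, which circular dichroism with and without cortisol can check.

Only then can I calculate c = KD·R/(Rmax − R), using the blank and parameters for each reading's gel temperature, provided the thermistor tracks it. Readings near a null must be marked unquantifiable, because they do not mean cortisol was absent. If the null lies within skin temperatures, the next patch needs another aptamer or a thermostat.

The evidence for this behavior is limited to two aptamers on one platform. Ours may never reverse, but I must find out before drawing those curves.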